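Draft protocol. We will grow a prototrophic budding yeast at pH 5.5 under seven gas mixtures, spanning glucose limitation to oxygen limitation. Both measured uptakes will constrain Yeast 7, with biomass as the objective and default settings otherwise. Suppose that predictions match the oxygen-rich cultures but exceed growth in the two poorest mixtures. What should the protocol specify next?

Comments. An optimum that overshoots only where one constraint tightens suggests a way around that constraint. Solvers take such openings whether or not they are biologically possible.

Here the constraint is oxygen, and Yeast 7 has a known opening, a loop through unsupported mitochondrial aspartate transport. Treating the overshoot as missing maintenance would depress the good predictions and leave the network wrong. Specify this order:

1. Set r_1117 to (0, 0) and rerun all seven conditions.
2. Plot residuals against the glucose-to-oxygen ratio. The high end should fall.
3. If an excess persists, hold the worst case at optimal growth and minimize total absolute flux.
4. Find loops with flux far above substrate uptake, and check each reaction's documentation.
5. Block unsupported reactions individually, rerunning every condition each time.
6. Only afterwards, tune ATP maintenance.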